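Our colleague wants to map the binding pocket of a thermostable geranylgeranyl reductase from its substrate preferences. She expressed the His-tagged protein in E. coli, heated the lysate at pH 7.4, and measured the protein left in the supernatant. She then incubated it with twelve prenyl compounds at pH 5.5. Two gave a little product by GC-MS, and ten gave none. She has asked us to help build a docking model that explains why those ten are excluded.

The ten negatives are not yet evidence about the pocket. Heat-enriched preparations of this reductase can look sound at neutral pH and largely precipitate at pH 5.5. With little enzyme left dissolved, only the best substrates might give detectable product, and the model would explain exclusions that do not exist. Her protein measurement preceded acidification and could not detect this.

Support for this concern is limited, so she should check directly. She can incubate an aliquot at the assay's pH, concentration and temperature for its full duration, centrifuge it, and compare both fractions by SDS-PAGE.

For the repeat screen, she should bind unheated, clarified lysate to cobalt resin and wash with neutral buffer. She should elute at pH 7.4 in 10 mM phosphate, 50 mM NaCl and 25 mM EDTA, adding succinate to 100 mM at pH 5.5 only during reaction assembly. Once she has verified the final pH, solubility and turnover of a known substrate, she can retest all twelve. Only compounds that still fail should constrain the model.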